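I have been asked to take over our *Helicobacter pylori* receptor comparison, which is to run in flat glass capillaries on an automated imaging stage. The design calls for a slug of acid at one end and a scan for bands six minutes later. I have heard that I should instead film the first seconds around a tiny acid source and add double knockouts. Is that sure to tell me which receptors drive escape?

For immediate escape, yes, although brief movies could miss a role during long exposure. My scanner would still score late bands, and cells lacking TlpB make none despite fleeing acid within seconds. Filming works whatever causes that disagreement. I need the doubles because every single receptor knockout still flees.

I will move the cultures to dishes, feed 100 mM HCl through a microinjection needle, and compare track counts before insertion and over the next 20 seconds. I will assign receptors from the deletions whose cells keep swimming at the tip while wild type clears.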